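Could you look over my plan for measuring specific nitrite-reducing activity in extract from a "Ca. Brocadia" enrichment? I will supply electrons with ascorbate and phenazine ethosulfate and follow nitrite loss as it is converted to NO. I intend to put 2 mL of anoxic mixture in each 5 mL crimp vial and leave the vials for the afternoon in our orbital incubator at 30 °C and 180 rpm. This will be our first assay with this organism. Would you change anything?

I would change the fill and switch off the orbital motion. With the related anammox bacterium "Ca. Kuenenia stuttgartiensis", more headspace raises activity in this assay, presumably by drawing inhibitory NO out of solution. Shaking sounds as though it should help too, but it lowers the activity of those preparations. Your extract may respond differently on both counts, so check before committing to 180 rpm.

1. Move to 0.3 mL of reaction in sealed 20 mL vials.
2. From a single batch of extract, prepare three vials to stand and three to shake for each sampling time. Give both treatments their own enzyme-free blanks.
3. Keep temperature, headspace and anoxic handling identical, and protect everything from light.
4. Measure nitrite loss at two and four hours. Subtract the corresponding blank, then divide by time and protein mass.

Adopt shaking only if its advantage clearly exceeds the spread among replicates. If the shaken vials are slower, or the two sets overlap, measure your Brocadia activities with the motor off.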